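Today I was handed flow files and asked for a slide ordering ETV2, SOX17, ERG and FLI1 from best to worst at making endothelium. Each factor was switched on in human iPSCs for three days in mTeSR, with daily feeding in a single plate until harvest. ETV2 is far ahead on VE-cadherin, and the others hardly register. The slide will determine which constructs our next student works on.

This order could reflect the culture conditions, so I'll label it provisional. A sparse passage can take SOX17 from barely positive to around four cells in ten, and base medium alone can change ETV2's score threefold. Before ranking, I'll induce all four in mTeSR, LaSR basal and plain DMEM/F12, each undisturbed or replated on day 2. Replating means Accutase, then about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Evidence beyond SOX17 is slim, so I'll compare percentages and yields for each factor.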